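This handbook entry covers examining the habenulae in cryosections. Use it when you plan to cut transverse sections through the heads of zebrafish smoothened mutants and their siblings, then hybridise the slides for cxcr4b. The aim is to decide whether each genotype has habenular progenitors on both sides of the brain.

1. Fix at 36 hours post-fertilisation. At 28 hours, even mutants have paired patches, probably pineal, while wild types have at most a few left habenular cells. Sectioning cannot reveal expression that has yet to begin.
2. Include siblings of matching stage, because delay resembles loss.
3. Follow serial sections and score the lateral habenular domains apart from the pineal, so that neighbouring signal cannot hide a defect.
4. Require eye labelling, which shows that hybridisation worked.
5. Confirm with brn3a at 48 hours, because it marks habenular neurons, and then assign the phenotype.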